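An electrophysiologist would naturally assume that a glowing neuron in a G42 mouse fires fast, because in the neocortex it does. But in piriform cortex, which handles smell, the same line labels slower cells, and borrowed expectations overestimate their firing rate.

An immunologist may likewise trust a Rorc reporter to identify rare innate lymphoid cells. T cells carry it too, and those showing little receptor escape exclusion and swell the count. Both labels reach beyond the cells they are known for.

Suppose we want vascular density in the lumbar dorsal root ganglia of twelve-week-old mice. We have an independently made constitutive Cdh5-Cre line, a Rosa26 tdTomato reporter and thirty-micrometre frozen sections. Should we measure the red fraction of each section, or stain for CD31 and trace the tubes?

Here again, a label would be deciding identity for us. Our ganglion is the unfamiliar brain region, and any other red cells are our T cells. Cre adds a complication: its mark is permanent, so checking adult Cdh5 expression cannot clear it.

We have particular grounds for suspicion. The constitutive Cdh5-Cre strain JAX 033055 recombines in nearly all dorsal root and nodose sensory neurons, probably through brief embryonic promoter activity, while sparing sympathetic stellate neurons. Our line may differ, but if it behaves similarly, large neuronal cell bodies will inflate the vascular area.

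So trace the stained tubes. Also stain ganglia from several untreated adults for the neuronal marker NeuN and count the fraction of neurons that are red, using reporter-negative littermates to judge autofluorescence. For a comparison that spares these neurons, use Tie2-Cre, JAX 008863, remembering that it also labels blood lineages.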